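Scattered spots in dye-labelled yeast are easily read as a fragmented vacuole, the cell's digestive compartment. In cultures that are ceasing to grow, they may just be dye in transit, since delivery slows, for unknown reasons, from half an hour to several hours. An observation timed for brisk cases catches sluggish ones halfway.

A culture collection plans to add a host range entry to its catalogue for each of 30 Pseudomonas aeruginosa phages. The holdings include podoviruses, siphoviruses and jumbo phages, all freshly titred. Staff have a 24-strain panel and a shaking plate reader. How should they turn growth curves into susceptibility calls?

Any call requires an endpoint, and one that fits the quickest members of a diverse set will understate the others. The conventional choice, the uninfected control's plateau, resembles the half-hour wait. A culture not yet lysed would be entered as resistant, and a broad-range phage might be catalogued as nearly inactive.

Some phages, including certain jumbos, lyse only after that plateau. Staff should infect 200 µL cultures at OD600 0.1 with about 0.1 phage per cell and integrate over a fixed 0–24 hours. An area below 0.8 of the same strain's control, and outside control variation, is a hit to confirm by plating. A separate catalogue field should give speed, as the time when the cumulative ratio first passes below 0.8.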